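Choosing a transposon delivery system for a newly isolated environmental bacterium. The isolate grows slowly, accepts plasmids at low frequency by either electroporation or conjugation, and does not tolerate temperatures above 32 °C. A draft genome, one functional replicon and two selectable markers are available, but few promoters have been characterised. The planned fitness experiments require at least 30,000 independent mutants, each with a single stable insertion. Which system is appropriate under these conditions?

The best fit is a Himar1 mariner transposon on the working replicon, with an inducible transposase outside the transposon and a counterselectable backbone. A few transformants can then be expanded into a whole library. Suicide delivery would probably yield too few mutants, and most temperature-sensitive replicons need more than 32 °C for curing.

Put one marker inside the transposon and the other on the backbone. For expression, try a theophylline riboswitch behind a native housekeeping promoter, alongside a tetracycline-inducible version. Test sacB on 5 to 10% sucrose for counterselection, with mutant pheS and 4-chlorophenylalanine as the alternative. Removing the plasmid removes the transposase and stabilises the insertions.

Try the hyperactive C9 transposase (Q131R plus E137K) first. Host tolerance is hard to predict, so passage uninduced transformants under selection beside an empty-vector control for as long as library production will take. If only the C9 transformants fail or decline, suspect leaky transposition and try the less active E137K enzyme under combined tetracycline and riboswitch control.

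Induce 10 to 20 separate cultures for a few generations to limit siblings and double insertions, allow outgrowth without backbone selection, and plate with transposon selection plus counterselection. Before scaling up, check 100 colonies for backbone loss and about 20 for single, distinct insertions. Then collect roughly 100,000 colonies and confirm diversity by sequencing.

Mariner inserts at TA sites, so count these per gene in the draft genome first. Tn5 is preferable if many genes have very few. If no promoter works, electroporated Tn5 transposomes avoid transposase expression altogether, though reaching 30,000 mutants would take many reactions.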